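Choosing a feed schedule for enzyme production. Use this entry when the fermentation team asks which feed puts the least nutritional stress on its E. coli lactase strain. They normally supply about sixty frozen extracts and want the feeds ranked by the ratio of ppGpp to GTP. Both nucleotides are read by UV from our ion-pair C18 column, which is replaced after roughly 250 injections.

1. Flush with 50 mM EDTA, pH 8.0, initially every 20–25 injections, provided the column tolerates that pH. Otherwise ppGpp can split by injection 30–50, probably from metal buildup, making feeds analyzed later look gentler.
2. Bracket the flush with 5% acetonitrile rinses to prevent EDTA precipitation, then restore the ion-pair reagent to stabilize retention.
3. Inspect a ppGpp standard every ten injections, because onset varies and GTP can still look acceptable.
4. Before ranking feeds, test realistically spiked extracts. If they fail, measure ppGpp separately by anion exchange, because washing cannot guarantee a measurable peak.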